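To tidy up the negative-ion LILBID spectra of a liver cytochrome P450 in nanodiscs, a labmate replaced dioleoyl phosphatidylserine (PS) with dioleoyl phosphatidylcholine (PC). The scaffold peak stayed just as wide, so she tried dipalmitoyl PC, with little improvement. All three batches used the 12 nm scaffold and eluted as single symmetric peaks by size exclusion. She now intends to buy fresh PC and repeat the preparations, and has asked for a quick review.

Scaffolds released in LILBID hold no more lipid when the headgroup is anionic or hydrogen bonding, and PC retention stays high across common chain types. Her spectra are therefore what good reagents should give. She should buy dimyristoyl phosphatidylglycerol (PG), expecting roughly half the attached lipid. The chains matter, since dioleoyl PG would be no improvement. An 8 nm disc may trim a few more lipids if it accommodates the enzyme. Support for this is limited to empty discs, so she should compare widths at unchanged laser energy and recheck enzyme activity.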